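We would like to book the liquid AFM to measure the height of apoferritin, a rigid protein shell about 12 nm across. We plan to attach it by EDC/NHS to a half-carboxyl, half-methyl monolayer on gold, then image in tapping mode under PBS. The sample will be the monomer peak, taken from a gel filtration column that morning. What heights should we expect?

Aggregates would be most people's first worry, but a fresh monomer fraction should contain few.

Your plan does involve pinning a particle down to measure it, which can mislead when the particle yields to its support. Exosomes on this monolayer flatten, probably through hydrophobic contact and direct anchoring. They also appear about half the size that they do on poly-L-lysine/glutaraldehyde mica, possibly through breakage or selective capture, so correcting for volume does not help.

That difficulty concerns deformable membranes, whereas you have a rigid protein particle. Such particles give similar heights on the two surfaces, so your gold is a sound choice. Expect a single population at roughly 12 nm, or slightly below under the tip. Couple it as usual, rinse with PBS, and measure about 100 particles against the surrounding background.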